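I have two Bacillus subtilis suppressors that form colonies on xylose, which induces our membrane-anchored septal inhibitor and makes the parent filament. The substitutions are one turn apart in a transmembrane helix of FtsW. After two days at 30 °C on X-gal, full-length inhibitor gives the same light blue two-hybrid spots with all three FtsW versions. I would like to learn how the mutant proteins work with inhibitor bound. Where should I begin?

Begin by checking that it is bound, because those spots can stay blue after septal recruitment is gone. With each allele at the native ftsW locus, image GFP-tagged inhibitor alongside a red ZapA marker and compare the proportion of rings containing GFP with the parent's. Confirm similar levels of intact fusion. Then, if the inhibitor's transmembrane segment is stable and localizes alone, repeat your spots with it beside the full-length construct. Diffuse GFP, intact rings and paler segment spots point to failed recruitment. Pursue tolerance if the inhibitor still reaches the rings.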